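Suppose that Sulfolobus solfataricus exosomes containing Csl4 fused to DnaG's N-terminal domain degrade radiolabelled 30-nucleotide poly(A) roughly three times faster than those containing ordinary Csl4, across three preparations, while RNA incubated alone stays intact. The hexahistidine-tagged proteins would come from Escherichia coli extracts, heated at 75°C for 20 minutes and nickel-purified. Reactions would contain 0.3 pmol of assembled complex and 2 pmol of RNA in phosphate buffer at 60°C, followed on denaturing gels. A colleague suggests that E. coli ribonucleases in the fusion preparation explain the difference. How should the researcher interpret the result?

If I follow an E. coli ribonuclease through this preparation, it first spends 20 minutes at 75°C, where most host proteins unfold and precipitate. Any survivor must then stay with the nickel resin through washing, and finally work at 60°C. PNPase and RNase II, the obvious candidates for attacking poly(A), are unlikely to remain active after all that. A sturdier enzyme might refold on cooling, but it would face heat again during the assay. The Sulfolobus exosome, meanwhile, stays folded throughout and receives the warmth and phosphate it needs.

The intact RNA-only control clears the buffer but cannot clear the proteins. Still, a contaminant would have to supply about twice the ordinary exosome's activity, selectively in the fusion sample, across three preparations. That seems very unlikely, whereas an added RNA-binding domain could readily help capture or retain poly(A).

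I would interpret the result as real, roughly threefold stimulation of poly(A) degradation by the fused DnaG N-terminal domain, probably through improved RNA recruitment, although the rates alone do not prove that mechanism. Incubating RNA with the fusion protein without the Rrp41/Rrp42 core would answer the colleague directly, and I expect that RNA to stay intact.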